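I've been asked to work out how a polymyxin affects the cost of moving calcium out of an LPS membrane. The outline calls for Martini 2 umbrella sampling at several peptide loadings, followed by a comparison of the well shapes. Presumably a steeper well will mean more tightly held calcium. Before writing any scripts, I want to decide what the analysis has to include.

I should check each window for freezing before comparing any wells. Calcium removal freezes Martini 2 Ra-LPS/POPE, and with colistin it takes less removal, so my membrane needs checking too. That likely underlies the steeper wells there; the atomistic counterpart, which differs in several ways, gets slightly softer.

I'll look for phosphate fluctuations below those of the unbiased bare membrane, and for sharp spots in headgroup water maps. Any comparison touching frozen windows will be reported as confounded, and I'll require a second force field's agreement before saying that polymyxin helps or hinders displacement.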